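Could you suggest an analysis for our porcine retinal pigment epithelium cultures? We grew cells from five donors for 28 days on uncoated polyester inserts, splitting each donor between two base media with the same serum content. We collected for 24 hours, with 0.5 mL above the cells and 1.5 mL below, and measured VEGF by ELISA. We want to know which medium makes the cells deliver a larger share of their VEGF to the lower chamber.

The usual basal:apical VEGF ratio can understate cell polarity when coatings are compared using collections of only a few hours. Your inserts are all uncoated, however, and your full-day collection addresses secretion itself, so go ahead with the ratio.

Multiply each concentration by its chamber volume, then divide the basal amount by the apical amount. Here, that is (basal concentration × 1.5) ÷ (apical concentration × 0.5). Average replicate inserts and compare the media within each donor. Choose the medium with the consistently higher ratio, or report no clear difference if donors disagree.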